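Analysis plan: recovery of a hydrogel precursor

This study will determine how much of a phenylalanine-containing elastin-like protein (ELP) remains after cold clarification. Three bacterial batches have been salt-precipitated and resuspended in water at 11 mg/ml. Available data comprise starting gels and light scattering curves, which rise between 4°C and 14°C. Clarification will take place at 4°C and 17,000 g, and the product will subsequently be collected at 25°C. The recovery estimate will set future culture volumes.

Recovery will be estimated separately for each spin duration, because partial aggregation makes losses grow with time. Aliquots will be spun for 2, 5, 10, 20 and 30 minutes, with final temperatures recorded. Loss will equal pellet ELP/(pellet ELP + supernatant ELP), using densitometry adjusted for dilution and volume. We will select the shortest duration that clears contaminants. Pending measurement, we will assume about four-fifths recovery for brief spins and two-thirds for 30 minutes, although both values have limited support. Shortening takes priority over adding urea, which at 4 M can block warm collection.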